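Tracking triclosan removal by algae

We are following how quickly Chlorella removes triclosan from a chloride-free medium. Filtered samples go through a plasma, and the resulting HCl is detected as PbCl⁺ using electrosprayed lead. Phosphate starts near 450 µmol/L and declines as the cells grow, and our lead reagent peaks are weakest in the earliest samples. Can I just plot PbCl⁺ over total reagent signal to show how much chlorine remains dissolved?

That ratio would inflate your early points and exaggerate removal. Phosphate cuts lead's reagent peaks about three times as much as its chlorine response. The likely reason is that the resulting PbH₂PO₄⁺ still ionizes HCl, in keeping with the preference for chloride over nitrate in lead's aqueous formation constants.

Add a fixed amount of triclosan to media spanning your phosphate range, and express each blank-corrected response as a fraction of a clean standard's. Divide each time point by the fraction matching its phosphate level. Culture media are untested, so confirm spike recovery in early and late samples.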